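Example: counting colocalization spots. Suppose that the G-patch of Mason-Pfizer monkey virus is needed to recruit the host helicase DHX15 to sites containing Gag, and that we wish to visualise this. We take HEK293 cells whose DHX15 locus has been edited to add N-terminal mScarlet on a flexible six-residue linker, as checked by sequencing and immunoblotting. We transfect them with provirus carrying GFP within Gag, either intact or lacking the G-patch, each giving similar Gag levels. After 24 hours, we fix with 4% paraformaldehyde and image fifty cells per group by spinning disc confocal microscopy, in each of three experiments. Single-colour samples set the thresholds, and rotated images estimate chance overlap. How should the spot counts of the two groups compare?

The red signal begins at the native DHX15 locus, so overexpression is avoided. The tag could conceivably misplace the helicase, but to erase the difference it would have to prevent most recruitment. That is unlikely with a flexible linker on the already flexible N-terminus, away from the folded regions that bind G-patches. Immunoblotting would reveal substantial cleavage to free mScarlet, and any modest shift in location applies to both groups.

Most DHX15 then enters the nucleus, leaving a smaller cytoplasmic pool available to the virus. Meanwhile, most viral translation stops at the end of Gag, and only the frameshifted minority carries the G-patch. These products coassemble with Gag, however, so each capsid could offer roughly a hundred or more binding sites. Some capsids bud away, and others crowd near the centrosome and merge optically, reducing the count without removing the contrast.

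Fixation retains both proteins and generally preserves enough fluorescence, although dim spots will fall below threshold. Bright nuclear DHX15 could add accidental overlap, particularly if rotation moves Gag spots onto the nucleus, so scoring and rotation should stay within the cytoplasm. Single-colour samples control bleed-through, and similar Gag levels make the opportunities for overlap comparable.

The intact provirus should therefore give clearly more Gag–DHX15 double-positive spots per cell, and a larger DHX15-positive fraction of Gag spots, while the deletion should fall to around chance. Total Gag spot counts should be broadly similar, and even with intact virus only some will score positive.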